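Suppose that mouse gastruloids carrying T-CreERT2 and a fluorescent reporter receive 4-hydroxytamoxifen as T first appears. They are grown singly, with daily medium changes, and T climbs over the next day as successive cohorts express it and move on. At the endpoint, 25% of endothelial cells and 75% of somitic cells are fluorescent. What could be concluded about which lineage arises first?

Model answer: The percentages compare populations that may have met one prolonged stimulus with different sensitivities. Such a readout mixes when cells were available with how easily they were marked, so the best marked need not be the earliest.

Somitic precursors might have come first, or come later carrying more Cre. In embryos, early dosing favours late mesoderm about threefold, probably because T is initially weak. If gastruloids behave alike, "somites first" could be exactly backwards.

Both lineages include descendants of T-expressing cells, but their order is undetermined, since driver strength may contribute as much as drug timing. To test this, stain early and late gastruloids together for the oestrogen receptor domain and compare nuclear intensity. To establish order, add drug to parallel batches progressively later, about four hours apart, and measure both labelled fractions in each gastruloid. The lineage that loses its label first is the earlier one.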